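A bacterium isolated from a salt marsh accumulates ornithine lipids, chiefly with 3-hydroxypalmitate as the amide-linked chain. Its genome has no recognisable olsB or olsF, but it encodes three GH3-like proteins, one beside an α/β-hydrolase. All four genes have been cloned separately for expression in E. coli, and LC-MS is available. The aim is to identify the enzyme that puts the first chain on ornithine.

Start from what produces a peak. A GH3-like enzyme activates free fatty acid using ATP and magnesium, then transfers it to an amino acid. Product appears only if all these meet, so an active enzyme can leave no trace in living E. coli. Scarce free fatty acid is a plausible, unproven explanation, and feeding may fail because imported acids become acyl-CoA. The first screen should therefore use lysate, where you control the supply.

Peak size also depends on how well the enzyme uses the offered acid, which the mature lipid does not reveal. The expected hydroxy acid can give far less signal than palmitate, so each candidate needs both.

1. Make cell-free extracts of the expression strains and an empty-vector strain at about 1.5 mg/mL protein.
2. Dry 10 µL of 200 mM palmitate with 100 µL of 0.1% Triton X-100. Prepare 3-hydroxypalmitate likewise in separate tubes. Resuspend in Tris and sonicate for 20 minutes.
3. Bring each to 200 µL with 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. Try 1 mM ornithine, an untested starting value.
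4. After 30–60 minutes at 30°C, add 500 µL methanol and 250 µL chloroform. Finish a Bligh–Dyer extraction and pool organic phases from replicates.
5. Amide formation releases water, so the neutral mass is acid plus ornithine minus 18.011. Palmitate thus gives [M+H]⁺ 371.327. With hydroxy acid, also seek diacylated products, which host enzymes may form.

True product should be missing with empty vector and drop sharply when ATP, magnesium or fatty acid is withheld. Adding the hydrolase lysate to the hydroxy acid reaction should make mature lipid dominant if it supplies the second step. Confirm by native gene deletion where feasible. These conditions rest on one enzyme, so vary chain length and amino acid for yours.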